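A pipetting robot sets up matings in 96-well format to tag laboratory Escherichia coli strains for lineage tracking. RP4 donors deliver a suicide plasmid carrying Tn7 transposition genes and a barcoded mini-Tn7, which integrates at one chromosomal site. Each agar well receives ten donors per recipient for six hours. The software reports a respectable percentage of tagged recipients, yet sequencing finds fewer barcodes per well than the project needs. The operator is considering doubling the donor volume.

**Question 1. Why might the proposed change give even fewer barcodes?**

Each barcode needs a living cell to carry it. A natural conjugative plasmid makes its new host resistant to further transfer through entry exclusion, but a typical suicide plasmid does not. Donors therefore keep engaging the same cells and may kill them, an effect known as lethal zygosis. The software misses this because its percentage includes only survivors.

**Question 2. How should the construct be changed?**

Above all, it should carry trbK, the exclusion gene of RP4, into the recipient. Supply a promoter and ribosome-binding site that function there. Expression in the donor alone cannot shield another cell. Also avoid recipient CRISPR targets and methylate or remove restriction sites, because degraded DNA provides no protection while mating continues.

The proven position is between the transposon ends, but permanent trbK could affect lineage fitness or another round of RP4 delivery. Since these tags should be neutral, make a backbone version too. Its protection is expected to be temporary and has yet to be shown, so test the two side by side.

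**Question 3. What should the robot run next, and how should the result be judged?**

Give each construct, including the unmodified one, three wells each at 1:1, 10:1 and the proposed 20:1. Editing benefits at that highest ratio are uncertain. Dispense equal recipient numbers, add wells without donors, and stop everything together. Plate under donor counterselection, both with and without selection for the tag.

Calculate survival as viable recipients in a mated well divided by viable recipients in an unmated well. If it declines as donors increase and trbK restores it, repeated mating is the likely cause. Cut the ratio or incubation if deaths continue. Select settings by the absolute number of tagged cells per well. Then optimise transposase expression, as shielding may merely prevent a decline, and confirm success by counting distinct barcodes.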